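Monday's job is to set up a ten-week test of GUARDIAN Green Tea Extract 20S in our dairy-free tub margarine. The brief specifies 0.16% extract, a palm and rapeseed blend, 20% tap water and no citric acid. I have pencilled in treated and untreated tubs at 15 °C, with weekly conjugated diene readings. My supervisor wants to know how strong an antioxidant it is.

What else will differ between my tubs? The pH will. This extract in this recipe leaves the water a little above pH 4, compared with nearly 8 without it. Thinking of the powder simply as catechins would have had me expecting something near neutral. Acidity's share in the protection is an open question, so I can't correct for it afterwards.

I therefore need a third set of tubs, acidified but free of extract. After reading the specification, I'll dissolve our lot at 8 g/L in the tap water and measure both that solution and the plain water. The solution sets the pH for my extra control.

For the finished products, I'll give a full 0.25 L beaker of each two hours at 80 °C, pipette out the water, and read it at room temperature on a glass electrode calibrated at 4.01 and 7.

I'm ordering ingredients for three sets, and my supervisor's answer will come from treated versus acidified tubs.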